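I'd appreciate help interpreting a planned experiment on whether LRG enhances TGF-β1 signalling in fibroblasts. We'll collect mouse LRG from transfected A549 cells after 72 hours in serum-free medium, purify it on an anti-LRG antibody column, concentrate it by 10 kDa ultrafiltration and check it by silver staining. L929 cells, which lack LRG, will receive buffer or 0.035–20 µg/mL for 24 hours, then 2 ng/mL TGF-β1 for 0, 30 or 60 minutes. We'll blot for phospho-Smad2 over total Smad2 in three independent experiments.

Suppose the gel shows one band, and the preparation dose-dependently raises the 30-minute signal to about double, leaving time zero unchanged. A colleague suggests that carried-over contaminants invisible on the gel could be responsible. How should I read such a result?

Let's start with what the blot sees: Smad2 phosphorylated by TGF-β or activin-type receptors. If LRG were inert, what else in our tube could double that signal?

The strongest candidate is TGF-β itself. A549 cells secrete it, it could travel with LRG, acid elution could activate it, and the filter would retain it. At 20 µg/mL, just 0.01% contamination gives 2 ng/mL, which silver staining could miss. Dose dependence would not help us, since contaminants rise with dose too.

But we also have time zero, when cells have already spent 24 hours with the preparation. Enough active TGF-β or activin to rival our stimulus should leave some raised phospho-Smad2, even after partial adaptation. If the cells had adapted completely, we would expect a blunted response to fresh ligand. A flat baseline followed by a larger response fits neither. Leftover latent TGF-β has no obvious reason to activate just during those 30 minutes.

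Could something else sensitise the cells without signalling itself? Endotoxin or a co-purifying protein might, but it would need to survive affinity purification at an active level and specifically increase this response. Inflammatory signals often dampen Smad signalling instead. That remains possible, but nothing here points to it.

We should therefore read the result as good evidence that LRG enhances TGF-β1-induced Smad2 phosphorylation in L929 cells, about twofold at 30 minutes. Contamination is the less likely explanation. An LRG-depleted or mock-purified preparation would be useful confirmation, but we can proceed as planned.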